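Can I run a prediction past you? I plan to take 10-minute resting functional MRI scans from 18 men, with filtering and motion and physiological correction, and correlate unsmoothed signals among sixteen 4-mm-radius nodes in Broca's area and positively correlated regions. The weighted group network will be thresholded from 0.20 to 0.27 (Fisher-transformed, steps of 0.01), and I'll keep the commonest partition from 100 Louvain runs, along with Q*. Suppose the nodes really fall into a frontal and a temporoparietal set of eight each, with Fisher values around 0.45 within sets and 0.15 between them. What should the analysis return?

Let's count edges first. Each set of eight has 28 internal connections, giving us 56 near 0.45, and there are 64 between sets near 0.15. Every threshold falls between those values. If individual estimates scatter by roughly 0.15 to 0.20, averaging 18 men leaves an error of about 0.04. We therefore keep virtually all internal edges, with perhaps five to ten cross-links at 0.20 and almost none at 0.27.

Now, Louvain will divide even a random network, so could we be looking at optimised noise? A random graph of this size and density would give modularity of roughly 0.15 to 0.2, with arbitrary membership. For chance to rearrange our sets, errors would have to approach the 0.30 gap between internal and cross-links, many times our estimated error. That is not a serious threat here.

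We should also ask how much thresholding flatters the result. With every edge retained, the internal weight is 25.2 out of 34.8, and subtracting the expected fraction of 0.5 gives about 0.22. Removing all cross-links raises that to 0.5. The score thus depends on the threshold, but the best partition stays the same.

We should get two modules, the eight frontal and the eight temporoparietal nodes, at every threshold and in essentially all 100 runs. Taking Q* as the maximised modularity, we expect roughly 0.45 at the lowest threshold, approaching 0.50 at the highest. If the graph splits completely, that only means the between-set correlations fell below the cutoff.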